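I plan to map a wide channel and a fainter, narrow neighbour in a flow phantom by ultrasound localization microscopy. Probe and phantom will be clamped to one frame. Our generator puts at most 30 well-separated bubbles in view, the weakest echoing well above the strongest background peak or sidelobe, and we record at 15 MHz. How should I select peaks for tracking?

Motion is the usual worry, but your shared clamp takes care of that. A faint channel beside a bright one raises another question, since any fixed selection rule may shed the less typical positives. Biochemists lose real protein partners that way when they insist that each must pull the other out of an extract.

In the eye, keeping only a set number of peaks can erase the retina, probably because clutter and noise join brighter bubbles in filling the quota. That requires false peaks that outrank true ones. All your bubbles outrank the background, so they will head the list in both channels.

Use the ordinary method: take the brightest 40 or so peaks per frame, localize them, and link them into tracks.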